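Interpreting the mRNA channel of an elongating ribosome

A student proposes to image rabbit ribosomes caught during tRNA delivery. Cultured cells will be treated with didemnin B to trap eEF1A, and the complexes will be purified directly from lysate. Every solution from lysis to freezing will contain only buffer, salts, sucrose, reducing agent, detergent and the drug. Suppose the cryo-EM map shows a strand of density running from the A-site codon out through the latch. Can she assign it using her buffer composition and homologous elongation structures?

She can. The final buffer may be an incomplete guide when a sample has met a much higher concentration of a reagent earlier. For example, limited, informal evidence suggests that rabbit ribosomes assembled on truncated mRNA with Pelota, Hbs1l and about 0.5 mM GMPPCP can show nucleotide-like latch density after dilution to 1 μM. In that setting, one tries the added nucleotide in compact density before proposing a flexible protein domain.

Here no nucleotide is added at any stage, and there is no reconstitution step. The solutions used throughout purification already account for the added reagents. The feature also continues from the codon along the normal path of the message, as expected for a ribosome partway through an mRNA.

The student should superimpose a homologous elongation complex on the small subunit and extend the mRNA from the A site as far as the density supports. Because native ribosomes carry many different messages, base identities will be averaged, and generic residues are appropriate. She should model the strand as mRNA and refine it in the usual way.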